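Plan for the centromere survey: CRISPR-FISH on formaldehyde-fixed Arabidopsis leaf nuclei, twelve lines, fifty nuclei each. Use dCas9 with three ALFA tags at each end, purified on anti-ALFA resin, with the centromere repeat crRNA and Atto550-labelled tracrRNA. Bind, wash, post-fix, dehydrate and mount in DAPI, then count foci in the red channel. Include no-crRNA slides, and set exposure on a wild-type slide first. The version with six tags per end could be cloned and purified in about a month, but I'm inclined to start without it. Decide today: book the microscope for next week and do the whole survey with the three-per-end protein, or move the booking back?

What the red channel collects is emission from Atto550 on the tracrRNA. A focus stands for a centromere because that RNA pairs with the crRNA, the duplex loads into dCas9, and many such complexes bind the repeat array.

Where do the ALFA tags enter that chain? They hold the protein on the resin during purification. Nothing in the staining uses a fluorescent anti-ALFA nanobody, so each complex carries the same labelled RNA whether there are three tags per end or six. More tags could brighten a nanobody-based stain, but here they add no fluorophores. Nor is there a purification argument for waiting, since six tags in total are ample for capture and twelve could make elution harder.

Might the signal be too weak anyway? The Arabidopsis centromere repeat occurs in thousands of tandem copies per array, making it an especially favourable target for direct labelling. Formaldehyde can limit access, and washing can remove bound complexes, but the post-fix secures them before dehydration, and the wild-type slide will reveal poor staining before you image the survey. A longer tag would cure neither problem.

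Could red spots be something other than targeted binding? Stuck tracrRNA, protein aggregates and leaf autofluorescence should also appear on the no-crRNA slides, while DAPI shows whether foci lie on the chromocentres as expected. Those alternatives are already covered.

The remaining step is from foci to centromeres. Neighbouring centromeres can merge into one spot, and leaf nuclei vary in ploidy, so the count describes resolvable centromere clusters and need not equal ten. That is the ordinary meaning of this measurement, and it would be identical with either protein. Fifty nuclei per line will give you a distribution of those counts to compare.

A month of cloning would therefore buy a reagent whose extra feature this protocol never detects. Book the microscope for next week and do the whole survey with the three-per-end protein.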